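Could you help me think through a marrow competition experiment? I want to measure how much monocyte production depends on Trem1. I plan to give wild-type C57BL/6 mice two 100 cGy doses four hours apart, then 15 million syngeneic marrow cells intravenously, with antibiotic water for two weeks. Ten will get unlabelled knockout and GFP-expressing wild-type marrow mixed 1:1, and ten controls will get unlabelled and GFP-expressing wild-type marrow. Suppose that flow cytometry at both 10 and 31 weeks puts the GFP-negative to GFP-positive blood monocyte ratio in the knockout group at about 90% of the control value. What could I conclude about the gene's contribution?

Your GFP-positive monocytes have one source, but your GFP-negative ones have two: the unlabelled donor and the recipient. Two 100 cGy doses total only 2 Gy, far below the roughly 10 Gy used for ablation. Many host stem cells will survive and keep producing monocytes at both 10 and 31 weeks, and your cytometer will count those as knockout cells.

The control group doesn't cancel this, because the host contribution dilutes the defect. Suppose, roughly, that the host supplies 60 parts and each donor 20. The control ratio is then 80:20, and a 40% loss of knockout output gives 72:20, exactly your 90%. With 80% host cells, the same reading would mean a 90% loss. Fifteen million cells will engraft appreciably, but are unlikely to make the host share negligible.

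You therefore couldn't conclude that Trem1 contributes only 10%, since a substantial dependence would fit too. Check the raw control ratio: a value well above one signals host cells, or incomplete GFP expression, and the true defect is roughly 10% multiplied by that ratio, though very imprecisely. For a sound measurement, use CD45.1 recipients with CD45.2 donors and gate out the host, ideally after two doses of about 500–550 cGy.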